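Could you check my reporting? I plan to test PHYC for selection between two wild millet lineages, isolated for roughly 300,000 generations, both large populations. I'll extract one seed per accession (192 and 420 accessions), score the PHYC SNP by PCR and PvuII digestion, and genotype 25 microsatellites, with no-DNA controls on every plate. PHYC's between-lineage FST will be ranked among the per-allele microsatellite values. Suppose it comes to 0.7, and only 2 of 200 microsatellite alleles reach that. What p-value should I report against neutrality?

I wouldn't report a p-value against neutrality from this comparison. The rank gives 2/200 = 0.01, or about 0.015 with the usual add-one correction, but that only describes where PHYC falls among microsatellite alleles.

For it to be a test, a neutral SNP would need roughly the same FST distribution as those alleles. Could their different mutation rates be ignored? Over a few dozen generations, or with migration swamping mutation, they probably could. But at roughly 0.0001 to 0.001 mutations per generation, your split allows about 30 to 300 mutations along each line of descent at a microsatellite, against about 0.003 at a nucleotide. Large populations retain much of that variation, and stepwise mutation keeps recreating the same allele sizes in both lineages. Both effects hold microsatellite FST down while neutral SNPs continue to drift apart, so the bias runs towards falsely finding selection.

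Could drift alone reach 0.7? With an effective size of 100,000, for illustration, 1 − exp(−t/2N) is roughly 0.8. Larger populations would average less, but individual SNPs scatter widely. Your 200 alleles also come from just 25 loci, so they aren't independent draws.

I'd report the FST descriptively, then genotype a few thousand putatively neutral SNPs in the same accessions and rank PHYC among those of similar overall heterozygosity. It may still be an outlier, but these microsatellites can't tell you.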